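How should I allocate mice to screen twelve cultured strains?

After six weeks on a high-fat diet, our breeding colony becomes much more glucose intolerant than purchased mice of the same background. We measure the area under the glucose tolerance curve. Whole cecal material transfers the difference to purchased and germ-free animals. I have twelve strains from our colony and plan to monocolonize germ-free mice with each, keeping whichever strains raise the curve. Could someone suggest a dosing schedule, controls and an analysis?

Best answer: A quick monocolonization screen could make you discard a real driver as inactive. Cecal material arrives with all its partners, but a single strain has to find them in the recipient. Germ-free mice have none, and purchased mice may lack the right ones. The most important change is to screen in your own colony after an antibiotic has abolished the trait, since partners may persist or regrow there.

1. Pilot antibiotics, starting with vancomycin at 0.25 g/L in drinking water for two weeks. You want the excess intolerance gone and your candidates depleted, with part of the community spared. Sequence feces, because a drug that removes partners could conceal a driver.

2. Verify that the trait stays suppressed off the drug through dosing and all six weeks of diet.

3. Withdraw the antibiotic and gavage one strain per group daily for eight days. Each day, pellet 10 mL of a 48-hour anaerobic culture, resuspend in 1 mL of saline, and give 200 µL per mouse. Then start the diet.

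4. Take every control from your colony. Untreated mice given saline show the full trait, and treated mice given saline set the baseline. In further treated groups, use an unrelated commensal to test specificity and all twelve strains together to check that the collection can restore intolerance.

5. From the curve areas, calculate the fraction restored as (strain − baseline) / (untreated − baseline). Sequence feces again, since effective strains may push the community toward its untreated composition.

6. Only then try hits in germ-free and purchased mice. Failure there suggests dependence on context and leaves the hit standing. Close relatives may behave differently, so test each.

Support for this design comes from just one trait, and missing partners have not been cleanly distinguished from poor engraftment, so check colonization. If no antibiotic gives lasting suppression, use pools and leave-one-out mixtures in purchased mice, treating single-strain negatives as inconclusive.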